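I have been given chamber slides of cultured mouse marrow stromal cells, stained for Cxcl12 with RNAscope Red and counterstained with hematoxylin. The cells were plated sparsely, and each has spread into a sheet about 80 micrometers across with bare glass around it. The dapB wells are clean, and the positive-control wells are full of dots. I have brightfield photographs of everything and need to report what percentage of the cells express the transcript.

These dots form when an enzyme deposits red precipitate where the probe has bound. In intact marrow, dark nuclei crowd together with little cytoplasm between them and can hide that deposit. There I would image its fluorescence through a TRITC/Cy3 filter before calling any cell negative. My cells, however, are broad and lie apart, so their dots sit in plain view against pale cytoplasm. Brightfield will do. I will count dots per cell in the existing photographs, set the cutoff from the dapB wells, and report the percentage above it.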